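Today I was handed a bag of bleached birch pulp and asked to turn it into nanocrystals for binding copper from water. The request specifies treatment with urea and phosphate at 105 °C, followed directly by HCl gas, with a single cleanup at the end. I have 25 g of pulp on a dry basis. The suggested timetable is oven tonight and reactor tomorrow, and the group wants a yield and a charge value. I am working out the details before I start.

Tomorrow is too soon. By morning the pulp may well be dry and white, yet probably more than half its urea will still be there. With the reagents left in, undercured cellulose goes irreversibly black as soon as room-temperature HCl reaches it. Rinsing beforehand ought to prevent that, but it is untested, so I will set aside three days for curing.

First, I will mix anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7. Treating my pulp as cellulose, that means 7.6 g of acid on a pure basis, 9.3 g of anhydrous salt and 43.5 g of urea. The dry solids total 85.4 g.

Then comes the part that decides everything. I will heat the mixture in a vented oven at 105 °C and graph its mass over 85.4 g. After the water leaves, I expect a steady slope from urea decomposition and then a tail from its unstable products. I want that tail almost horizontal, at about 0.5, or a little over 42 g. Light browning on top is fine, but I will not leave it indefinitely, because escaping ammonia makes the material more acidic and darker. The usual two to three days applies to one cotton recipe, so my graph has the last word for birch.

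After blending, I will let the solid pick up around 6% moisture and put a small sample under HCl. Should it blacken, the rest goes back to the oven. If its color barely deepens, the batch gets four hours at about 1.1 bar. Phosphate consumes acid, so I will allow for retention of roughly 0.2–0.3 g per gram of cellulose.

Finally, I will flush the reactor, suspend the product and bring it to pH 6.5. Since I need to titrate, I will displace ammonium with 1 M HCl, then wash to less than 50 µS/cm and microfluidize. A dried aliquot will give the yield. High charge blurs titration endpoints, so I will check that result against elemental phosphorus.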